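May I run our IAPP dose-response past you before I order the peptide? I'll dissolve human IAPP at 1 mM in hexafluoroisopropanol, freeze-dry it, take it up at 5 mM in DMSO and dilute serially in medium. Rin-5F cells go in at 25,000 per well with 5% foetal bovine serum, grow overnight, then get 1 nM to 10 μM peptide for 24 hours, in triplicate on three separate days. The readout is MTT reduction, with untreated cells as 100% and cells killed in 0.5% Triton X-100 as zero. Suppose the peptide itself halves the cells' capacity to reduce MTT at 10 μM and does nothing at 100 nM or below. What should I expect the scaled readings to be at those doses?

The scaled reading is the sample signal minus the Triton signal, divided by the untreated signal minus the Triton signal. Triton at 0.5% abolishes essentially all cellular MTT reduction, so halving that reduction gives 50%, provided nothing else in the treatment contributes and the assay is proportional.

One possible contributor is DMSO, which the untreated wells lack. Diluting a 5 mM stock to 10 μM is a 500-fold step, leaving 0.2% DMSO. Serial dilution in medium lowers this to 0.002% at 100 nM. Appreciable losses over 24 hours generally require roughly 0.5 to 1% or more, so the solvent should shift the top dose by a few percentage points at most and the low doses negligibly. A 0.2% vehicle well would confirm that. The volatile hexafluoroisopropanol is largely removed by freeze-drying, and any residue undergoes the same dilution.

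Saturation could also compress the difference if untreated wells exhausted the dye or exceeded the reader's range. Assuming a 96-well plate, however, 25,000 of these small, fairly slow-growing cells would become roughly 35,000 to 60,000 by the assay. That is an ordinary working density for this line, and a standard MTT incubation should remain approximately proportional.

The expected readings are therefore about 50% at 10 μM and about 100% at 100 nM and below, with ordinary scatter on either side, and the plan is sound for measuring this. The result should be reported as MTT reduction, since halving that capacity does not necessarily mean that half the cells have died.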